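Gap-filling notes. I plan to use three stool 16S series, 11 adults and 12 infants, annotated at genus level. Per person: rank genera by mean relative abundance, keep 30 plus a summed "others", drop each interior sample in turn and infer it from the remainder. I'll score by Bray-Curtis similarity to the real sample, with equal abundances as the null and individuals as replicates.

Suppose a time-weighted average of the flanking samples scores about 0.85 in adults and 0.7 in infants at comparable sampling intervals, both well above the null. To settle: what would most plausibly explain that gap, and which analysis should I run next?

A time-weighted average does well when a community changes little, or changes steadily, between samples. With comparable intervals, the lower infant score means that infant samples depart further from the line joining their neighbours. Beating the equal-abundance null says little about this, since any prediction that gets the dominant genera right will do so.

Could the "others" bin create the gap? Errors in opposite directions cancel inside it, so pooling can only raise similarity, and by no more than about the bin's share of reads. A person's own top 30 genera usually cover roughly 90 to 95% or more of adult stool reads, and more still in infants. Even if a third of a 5 to 10% tail were mispredicted, the adult score would be inflated by only about 0.02 to 0.03. That is far short of 0.15, so I'll keep the pooling.

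The gap fits the biology. Adult communities tend to fluctuate around a stable composition, while infant communities undergo colonisation, blooms and abrupt shifts with feeding changes or illness. Neighbouring samples cannot predict a brief bloom or locate a sudden transition.

I can test this without any interpolation by calculating Bray-Curtis similarity between pairs of real samples from each person and plotting it against days apart. A steeper decline in infants would indicate faster turnover, while lower similarity even at the shortest lags would indicate more short-term fluctuation. I'll summarise each person by short-lag similarity and rate of decline, compare the groups over a shared range of lags, and see whether those measures track individual interpolation scores.

The most plausible explanation is that infant communities are less stable over time, and the next analysis is the per-person curve of similarity against time lag.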